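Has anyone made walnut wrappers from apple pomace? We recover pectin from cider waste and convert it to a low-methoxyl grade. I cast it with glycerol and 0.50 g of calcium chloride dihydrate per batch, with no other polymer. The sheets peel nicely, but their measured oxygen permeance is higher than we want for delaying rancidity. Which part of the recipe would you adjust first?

I would start with the calcium salt. Your dose is 3.4 mmol, which you can supply as about 0.635 g of anhydrous calcium propionate or 0.60 g of calcium acetate monohydrate. Propionate has the added advantage of inhibiting mold.

Although chloride is the familiar choice, it can push a pectin solution down to about pH 3.5. Only half the acid groups then carry the charge that calcium needs for bridging. The other two salts are weakly basic and give roughly pH 4.4–4.8, where about nine in ten are charged. That is the likely reason their films admit less oxygen while keeping similar strength.

Dissolve the salt separately, trickle it into the hot pectin while stirring hard, and continue for half an hour at 75 °C. Read the pH once it cools, and expect a thicker liquid.

Experience elsewhere is mixed, and your pectin and glycerol could change the outcome. Make several sheets with each salt at matched calcium, test at the walnuts' storage humidity, and multiply each permeance by that sheet's thickness before comparing.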